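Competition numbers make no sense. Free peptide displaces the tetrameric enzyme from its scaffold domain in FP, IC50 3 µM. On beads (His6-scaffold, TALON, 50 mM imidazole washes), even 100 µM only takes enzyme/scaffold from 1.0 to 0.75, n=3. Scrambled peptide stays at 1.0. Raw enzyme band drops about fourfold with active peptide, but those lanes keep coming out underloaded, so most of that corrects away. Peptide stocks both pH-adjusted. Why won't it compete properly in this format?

It probably is competing, and dividing by scaffold is hiding it. A fourfold drop in enzyme with a ratio of 0.75 means those lanes have about threefold less scaffold, and loading errors wouldn't keep picking the active peptide.

My bet is that the tetramer helps keep scaffold on the beads, perhaps by holding several together and anchoring them through multiple His tags. Once peptide displaces it, each scaffold would hang on by one tag and wash off, since 50 mM imidazole is harsh for TALON. The surviving scaffold is mostly still enzyme-bound, so the ratio barely moves. Less likely, the peptide or something in that stock strips scaffold directly.

To tell these apart, run scaffold with and without enzyme, each with and without 100 µM peptide, and put the unbound fractions, washes and eluates on a gel. If scaffold alone washes off and enzyme rescues it, recovery depends on binding. If peptide worsens the loss without enzyme, desalt or repurify the peptide.

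For the repeat, use three quick washes at 5 to 10 mM imidazole, include an enzyme-only blank and load equal eluate volumes. Compare blank-subtracted enzyme at fixed scaffold input and report recovered scaffold separately. Only normalize once scaffold recovery matches the scaffold-only control throughout. If it stays uneven, use biotinylated scaffold on streptavidin.

Meanwhile, the raw fourfold drop is your better estimate, though only semiquantitative. The bead IC50 may still exceed 3 µM because the tetramer binds clustered scaffold avidly, and loading less scaffold per bead will narrow that gap.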